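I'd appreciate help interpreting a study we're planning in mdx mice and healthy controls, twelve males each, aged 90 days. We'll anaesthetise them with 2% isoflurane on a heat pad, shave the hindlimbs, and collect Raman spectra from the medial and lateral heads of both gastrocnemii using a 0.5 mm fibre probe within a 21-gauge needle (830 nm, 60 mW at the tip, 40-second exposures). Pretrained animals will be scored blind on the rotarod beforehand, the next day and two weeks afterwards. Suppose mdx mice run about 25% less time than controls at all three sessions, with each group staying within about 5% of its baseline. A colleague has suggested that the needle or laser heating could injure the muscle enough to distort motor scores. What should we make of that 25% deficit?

The needle does more than position the probe. At about 0.8 mm across, it cuts a noticeable track in a mouse gastrocnemius, and four insertions will cause some local damage and soreness. The laser also deposits heat, delivering 2.4 J per exposure. However, 830 nm light is weakly absorbed and scatters over millimetres, while conduction and perfusion remove heat. A rough expectation is local warming of a few degrees, with any injury confined near the tip. Dystrophic muscle might be more vulnerable to either insult.

The supporting steps also have effects. Isoflurane can briefly impair coordination and may be less well tolerated by dystrophic muscle, the heat pad limits cooling, and shaving can irritate skin. Any resulting impairment should be most evident the next day and fade afterwards.

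Timing decides whether these mechanisms matter. To explain the deficit, they would have to reduce mdx performance by about a quarter relative to controls, and do so only after the procedure. Instead, the whole gap is present before any anaesthesia, shaving, insertion or illumination. Each group then stays within about 5% of baseline, both the next day, when soreness should show, and at two weeks, when lasting damage should show. Practice could conceal a small decline, but pretraining limits that possibility, and it could not explain the baseline difference.

The 25% deficit is therefore best read as a pre-existing motor impairment of the mdx mice, consistent with their dystrophy. The results would show no material effect of the Raman procedure on rotarod performance at either follow-up, although they would not exclude microscopic injury along the needle tracks. Report the group difference together with the changes from baseline. The stable gap also indicates no detectable progression on this test over the two weeks.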